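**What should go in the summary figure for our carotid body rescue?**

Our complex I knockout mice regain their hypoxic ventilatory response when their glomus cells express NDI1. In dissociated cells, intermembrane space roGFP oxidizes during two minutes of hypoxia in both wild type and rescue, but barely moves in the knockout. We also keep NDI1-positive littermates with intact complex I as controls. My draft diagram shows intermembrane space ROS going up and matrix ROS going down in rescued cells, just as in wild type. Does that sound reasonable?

**Best answer:** Measure the matrix before drawing that arrow, because it probably points up.

In ordinary glomus cells, matrix ROS falls during hypoxia, most likely because the dehydrogenases there produce less. But hypoxia also leaves more ubiquinone reduced. That is thought to stall NDI1, which sits facing the matrix and spills enough electrons to outweigh the fall. Its reputation for lowering ROS is little help under these conditions. Some peroxide may reach the intermembrane space, so your existing traces show that a signal is back without revealing its source.

Here is how to settle it.

1. Express matrix-targeted roGFP in all four genotypes. Use plain wild type as your reference, since NDI1 appears to dominate even in the littermates with intact complex I.

2. Get rid of any GFP marker coexpressed with NDI1, or it will distort your ratios.

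3. Take an unbroken recording from each cell before, during and after exposure to roughly 15 mmHg oxygen. Look for a return to baseline, then apply 0.1 mM hydrogen peroxide as a probe check.

4. Work out R = F400/F484 from background-corrected intensities. Your response is ΔR = R(hypoxia) − R(baseline), read before switching back to oxygenated solution. Positive means more oxidized.

5. Line up the signs by genotype. I would expect a fall in wild type and knockout, and a rise in both NDI1 groups. This has not been widely replicated, so let a few preliminary recordings guide your sample size.

6. In separate cells, follow NADH autofluorescence and add 1 µM rotenone. Wild-type NADH should climb and then stop responding to hypoxia. Cells running on NDI1 should largely ignore the drug and keep responding, possibly with faster kinetics.

If the matrix rise reverses on reoxygenation and appears only with NDI1, label the figure as rescue with altered ROS compartmentalization. Use dashed arrows for production at NDI1 and outward diffusion, since both are inferred. Avoid claiming that ROS restores breathing responses, because the NADH signal comes back as well.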